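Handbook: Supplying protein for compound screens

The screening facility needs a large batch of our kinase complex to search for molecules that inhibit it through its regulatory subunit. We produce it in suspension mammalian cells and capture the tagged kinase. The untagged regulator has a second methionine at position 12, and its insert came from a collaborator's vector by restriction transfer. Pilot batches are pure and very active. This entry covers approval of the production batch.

Purity and activity cannot justify approval. A regulator missing its terminus can copurify normally and leave the screen blind to the compounds you want.

1. Remove inherited bases before the start codon, because they may favor initiation downstream. Use a forward primer containing only a clamp, cloning site, Kozak element and the beginning of the coding region.
2. Keep the second residue and add no N-terminal tag, since either change could disturb regulation.
3. Build a reference starting at Met12, to show how truncated material looks and behaves. Sequence both plasmids from promoter through downstream junction, because ORF checks miss the leader.
4. Run the purified complexes together on a gel resolving 1.2 kDa (11 residues × 0.11). Require a single band above the reference, since even the strongest band can be wrong.
5. Compare specific activity and response to a known regulatory ligand for kinase alone, intact complex and reference. If all three match, investigate the construct before screening.

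Step 1 is a cheap precaution resting on limited evidence. N-terminal sequencing can establish what your batch contains.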